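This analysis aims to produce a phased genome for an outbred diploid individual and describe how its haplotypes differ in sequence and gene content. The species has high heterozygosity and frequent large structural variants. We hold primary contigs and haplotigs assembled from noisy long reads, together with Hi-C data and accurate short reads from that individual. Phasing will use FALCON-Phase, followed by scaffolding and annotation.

Our priority is to carry whole haplotigs through phasing. By default, only their aligned spans survive mincing, so haplotype-specific ends can vanish, sometimes amounting to tens of megabases. This understates divergence and creates false gene absences.

1. We will establish baseline completeness with Merqury. Missing read k-mers at half the homozygous depth indicate missing heterozygous sequence. If they are abundant, we will consider assembling the reads containing them with SPAdes and adding contigs of at least 500 bp and 10× coverage, accepting extra fragments and duplicates.

2. We will run purge_dups with cutoffs from our depth histogram, using short reads if they separate the peaks better. We will purge the resulting haplotigs again, rename them after their primaries, and record length and completeness.

3. We will make the decisive edit in the script that converts alignments into placements: **each placed haplotig's start becomes zero, and its end becomes its full length.** The alignment will still locate it on the primary. Chaining is no substitute, because it cannot reach past the outermost match. Support for the edit is limited and losses vary, so we will skip it if our version loses little by default.

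4. We will rerun placement and mincing, compare minced length with combined input, and account separately for unplaced haplotigs. We will then map Hi-C reads and phase.

5. We will emit both formats. Pseudohaplotypes will serve for scaffolding and annotation. Differences will come from unzip-style haplotigs aligned to the phased primary, because pseudohaplotypes make hemizygous or unassembled regions look homozygous.

6. We will repeat Merqury on both phases together, requiring that the missing heterozygous peak barely grow. Within each phase, we will check duplicated k-mers and BUSCO genes.

Gene absences will require confirmation by read depth and breakpoint-spanning reads, since incomplete contigs also mimic loss. Retention alone will not prove that every end is correctly positioned or phased.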